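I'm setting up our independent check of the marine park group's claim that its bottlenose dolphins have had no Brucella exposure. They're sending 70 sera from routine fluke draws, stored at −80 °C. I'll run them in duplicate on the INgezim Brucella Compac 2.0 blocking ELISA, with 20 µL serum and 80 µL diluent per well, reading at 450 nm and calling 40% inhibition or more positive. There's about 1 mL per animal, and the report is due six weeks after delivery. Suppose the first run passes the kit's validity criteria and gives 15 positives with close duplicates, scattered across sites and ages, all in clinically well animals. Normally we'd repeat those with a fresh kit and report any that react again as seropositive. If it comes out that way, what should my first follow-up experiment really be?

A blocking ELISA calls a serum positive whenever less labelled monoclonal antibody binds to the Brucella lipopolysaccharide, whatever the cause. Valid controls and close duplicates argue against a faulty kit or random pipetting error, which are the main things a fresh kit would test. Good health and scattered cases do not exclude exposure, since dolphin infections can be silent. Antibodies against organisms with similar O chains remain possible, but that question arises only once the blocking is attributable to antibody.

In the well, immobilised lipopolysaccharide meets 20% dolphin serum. That concentration and the 40% cut-off were established together for livestock, and nothing in the run shows that the pairing suits dolphins. If ordinary dolphin serum hinders the monoclonal antibody at 1:5, it will do so with every fresh kit while the controls remain valid. Dilution could reduce that background, but it also weakens real antibody, so sera of known status are needed to interpret it.

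The size of the problem and the best dilution are empirical matters that no argument from the protocol could settle. With this kit, roughly a fifth of unexposed dolphins can react at 1:5. That background generally clears by 1:20 while infected animals remain positive, whereas 1:40 starts to lose them.

The first follow-up should therefore be a duplicate titration of the 15 reactors at 1:5, 1:10, 1:20 and 1:40, using 75 µL of each serum. Run independently established negative and culture-positive dolphin sera alongside. Provided those references separate, make the calls at 1:20, which is 5 µL serum in 95 µL diluent, keeping the 40% cut-off. Until then the 15 are unconfirmed reactors and do not refute the park's claim. Report the setting as provisional, since weak or early responses could be missed.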